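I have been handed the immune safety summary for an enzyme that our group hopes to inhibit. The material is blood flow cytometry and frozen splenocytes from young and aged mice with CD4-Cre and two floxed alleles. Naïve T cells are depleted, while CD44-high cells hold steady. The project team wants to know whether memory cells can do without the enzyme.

I need to genotype the surviving cells before calling them tolerant of anything. A handful missed by Cre could have filled the space left by failing mutants, gaining CD44 as they divided. That would make an essential enzyme look dispensable.

I will thaw both age groups and sort CD4 and CD8 cells into naïve, effector memory and central memory gates. Each fraction gets PCR for the floxed and excised alleles. Mixed fractions get qPCR of the floxed exon, referenced to an untouched locus and to Cre-negative floxed cells. With r = 2^(−ΔΔCt), the share of cells retaining a copy lies between r and min(2r, 1), and I will remove that share from my mutant counts.

If the survivors are intact, my summary will say that deficient cells were lost and replaced, leaving open whether survival or proliferation failed. If they are deleted, I can say that memory-phenotype cells persist without the enzyme. A claim about established memory would still require inducible deletion after priming. Today I can report only surface markers.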